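A fly geneticist would assume that a driver stock does nothing until given a transgene to drive. Yet I read that repo-GAL4 alone can halt the breakdown of pupal nerve-muscle junctions, exaggerating the transgene's apparent effect. Nobody knows why.

Yeast workers have similar trouble. Their customary heme sensor baseline comes from a strain whose damaged Hap1 regulator elevates free heme, so normal strains seem depleted. In each case the workhorse has a quirk, and the experiment inherits it.

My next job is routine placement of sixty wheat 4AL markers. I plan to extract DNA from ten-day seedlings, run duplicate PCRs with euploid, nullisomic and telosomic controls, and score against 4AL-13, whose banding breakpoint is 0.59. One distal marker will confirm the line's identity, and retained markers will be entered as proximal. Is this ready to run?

I have a lone workhorse too, and none of my controls would separate its quirks from my results. Where the fly driver supplies its own arrest, 4AL-13 supplies its own misleading positives, from a hidden piece of the distal arm. I would enter near-terminal markers as proximal. Duplicates would agree, and my one distal control would probably miss the piece.

I need two more independent lines at minimum, both less deleted, with one broken just outside 0.59. A marker goes down as proximal only if all three keep it. I will also compare the sixty patterns to determine what each line really carries and the order of the breaks, instead of copying either from published fraction lengths.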